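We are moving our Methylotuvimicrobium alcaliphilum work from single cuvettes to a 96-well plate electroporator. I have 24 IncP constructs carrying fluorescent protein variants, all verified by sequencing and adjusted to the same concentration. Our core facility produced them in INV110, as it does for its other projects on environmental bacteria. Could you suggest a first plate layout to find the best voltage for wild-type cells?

First have the facility remake the plasmids in TOP10 or DH10B, which are Dam⁺ Dcm⁺. INV110 supplies neither methylation mark, and DNA lacking Dcm methylation can leave you without colonies. A different instrument does not change that.

At each voltage, include a known replicating vector from the new host and a no-DNA well. Add one construct in both old and new preparations, since evidence for the host effect is limited.

If yields remain poor, consider recipients cured of their native plasmid, which may hinder IncP vectors even during conjugation.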